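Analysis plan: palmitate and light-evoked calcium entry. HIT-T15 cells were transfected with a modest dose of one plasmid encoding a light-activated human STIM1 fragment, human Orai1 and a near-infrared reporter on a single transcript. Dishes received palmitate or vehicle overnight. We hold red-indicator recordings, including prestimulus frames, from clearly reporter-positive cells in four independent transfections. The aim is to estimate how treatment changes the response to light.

A STIM1 actuator's signal depends on the Orai available to it. When it relies on a β-cell line's native channels, higher expression can yield weaker responses, making selection by brightness misleading. Here the matching channel is made from the same transcript, so responses should be largely independent of expression, and the ordinary reporter gate stands. We will calculate (F − F0)/F0 at 100 seconds against the prestimulus baseline, average by treatment within each transfection, and report the paired palmitate–vehicle difference with its confidence interval.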